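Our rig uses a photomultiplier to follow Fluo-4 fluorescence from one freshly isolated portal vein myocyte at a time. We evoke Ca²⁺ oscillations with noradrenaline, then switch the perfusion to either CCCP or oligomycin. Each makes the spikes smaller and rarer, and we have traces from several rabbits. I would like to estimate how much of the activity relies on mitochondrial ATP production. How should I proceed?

Traces like yours arise as IP₃ receptors repeatedly release stored Ca²⁺ on top of a slower influx signal. The photomultiplier reports weaker spikes whatever disrupts that release. CCCP collapses mitochondrial potential, whereas oligomycin preserves it and can drive up reactive oxygen species (ROS). Either change can dampen spiking, so counting the whole loss as ATP dependence may greatly inflate your estimate.

Begin with the essential comparison. Assign cells to vehicle, 1 µM CCCP or 20 minutes of 1 µM oligomycin, each in the presence or absence of the mitochondrial antioxidant MitoTEMPO at 10 µM. Collect a pretreatment and a post-treatment trace from every cell.

Next, load other cells from the same isolations to read total ROS and superoxide. A superoxide dye by itself can miss the change. Validate the signals with pyocyanin as a positive control and N-acetylcysteine as a negative one.

Convert the Ca²⁺ records to F/F₀, fit an asymmetric least squares baseline and divide it out. Score amplitude, frequency and the underlying plateau, which should hold steady if entry is unaffected. Compute 1 − after/before and average within rabbits. Test the difference that MitoTEMPO makes, using Welch's test for separate animals or a paired analysis for shared isolations.

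Finally, check with TMRE that only CCCP dissipates the potential. If you have flash photolysis, uncage IP₃ under oligomycin and again after adding CCCP. Losing only the second response favours distinct actions.

Protection against oligomycin alone points to an oxidative component, with CCCP probably working through depolarization. Protection against both suggests that ROS are common to them. Do not label the remainder ATP-dependent until you have shown that ROS stayed down and ATP fell.

This behaviour is not seen consistently across laboratories, and the evidence comes from opened arteries, so measure the protection in your myocytes before relying on it.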